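The customary aortic clip used to reduce uterine perfusion in pregnant rats nearly stops downstream flow when placed. Days later, tissue flow deficits are much milder, probably because the circulation compensates, so those readings understate the initial restriction.

In pooled stem cell screens, potent differentiation factors act within a day. Their cells then divide slowly and die more often while neighbours multiply, and a late harvest loses strong hits. In both cases, events after the intervention conceal its early strength.

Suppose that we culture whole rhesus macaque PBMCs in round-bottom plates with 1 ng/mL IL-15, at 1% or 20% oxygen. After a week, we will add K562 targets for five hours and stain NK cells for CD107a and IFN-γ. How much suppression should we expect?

This plan also leaves living material unobserved for days, long enough for growth or adjustment to close a gap. Low oxygen is the clip, and the dividing normoxic culture, like the multiplying neighbours, may shift the comparison. We might wrongly call macaque cells resistant.

In human PBMCs, both responses are suppressed on day 3, but by day 7 CD107a is level and IFN-γ is higher in hypoxia, apparently because dividing controls lose cytokine output. Killing stays impaired. Suspect the same in macaques, and check as follows.

1. Label with a division-tracking dye before seeding.
2. Challenge on days 3 and 7 at the assigned oxygen level, and report both arms.
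3. If IFN-γ reverses, compare cells with equal division counts. A shrinking gap would implicate proliferation.
4. Use the day with clear suppression for flow, and measure target death before calling cytotoxicity preserved.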